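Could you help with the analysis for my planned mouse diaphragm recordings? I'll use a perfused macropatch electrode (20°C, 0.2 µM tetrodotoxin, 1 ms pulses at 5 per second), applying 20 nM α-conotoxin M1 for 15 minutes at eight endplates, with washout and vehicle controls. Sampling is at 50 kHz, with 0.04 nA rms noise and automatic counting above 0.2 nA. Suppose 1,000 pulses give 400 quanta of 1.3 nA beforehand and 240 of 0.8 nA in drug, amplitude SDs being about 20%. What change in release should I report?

The detail to examine is that the quanta shrink while your counting threshold stays fixed. α-Conotoxin M1 blocks muscle nicotinic receptors, and if it pushed enough events below 0.2 nA, a purely postsynaptic effect would look like reduced release.

Your numbers rule that out. In drug, the mean is 0.8 nA with an SD of about 0.16 nA, placing the threshold 3.75 SDs below the mean. For a roughly normal distribution, that loses about one event in 10,000, whereas you would need to lose 160 of 400. Even a considerably heavier tail would not come close. The threshold is also five times the rms noise, so false counts should be negligible.

You can therefore use the direct counts. Mean quantal content falls from 400/1,000 to 240/1,000, or from 0.40 to 0.24 quanta per pulse. Report a 40% reduction in evoked release. Separately, report that quantal amplitude falls by about 38%, from 1.3 to 0.8 nA, as expected from postsynaptic block. Together these reduce the mean current per pulse by about 63%, which is why that figure should not be used as the change in release.

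For a single recording with these counts, Poisson statistics give a rough 95% interval of 30–50% for the reduction. For your final estimate, calculate the drug-to-baseline ratio at each of the eight endplates, and present the mean and confidence interval alongside the vehicle and washout values.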